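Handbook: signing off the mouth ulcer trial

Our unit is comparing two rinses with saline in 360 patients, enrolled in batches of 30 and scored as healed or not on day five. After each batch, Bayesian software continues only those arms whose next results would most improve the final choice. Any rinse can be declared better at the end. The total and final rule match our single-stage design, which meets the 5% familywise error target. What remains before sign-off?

1. Simulate ineffective rinses with arm dropping switched on and the total fixed. False positives can exceed 5% despite the unchanged final rule, probably because a lucky rinse stops recruiting and keeps its flattering estimate. That explanation is untested.
2. Enlarge the first stage by 30 patients at a time until familywise error meets the target. Later dropping rests on steadier estimates.
3. Check power, and only then tune any early stopping threshold, so that it builds on a sound design.
4. Confirm with fresh simulations, because tuning can exploit chance.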